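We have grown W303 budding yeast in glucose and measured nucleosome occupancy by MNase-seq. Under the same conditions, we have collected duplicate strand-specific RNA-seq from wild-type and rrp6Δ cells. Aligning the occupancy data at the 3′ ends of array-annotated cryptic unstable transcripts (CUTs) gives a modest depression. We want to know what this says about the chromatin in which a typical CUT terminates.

A catalogue arises from noisy classification, so suppose a fraction f of its entries are not CUTs. At position x, let true CUTs have mean occupancy C(x) and the others U(x). The observed average is

A(x) = (1 − f)C(x) + fU(x).

If C is flat and f is one fifth, a trough in U appears in A at one fifth of its depth. Stable transcripts have such troughs. Thus A alone cannot distinguish modest depletion at CUTs from contamination.

Separating the terms requires a label independent of occupancy. Because Rrp6 degrades CUTs, deleting it raises their abundance. Using replicate-averaged coverage per ten million mapped reads, calculate

R(x) = (mutant + 1)/(wild type + 1),

where the ones steady low counts. Confirm entries with R sustained at roughly two or above, and vary that threshold.

Plot all, confirmed and unconfirmed entries in unscaled 500 bp windows around each end. The confirmed curve estimates C and describes the class. The unconfirmed curve only approximates U, because faint CUTs escape confirmation. Since scattered ends smooth profiles, a flat C means no well-defined depleted region.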